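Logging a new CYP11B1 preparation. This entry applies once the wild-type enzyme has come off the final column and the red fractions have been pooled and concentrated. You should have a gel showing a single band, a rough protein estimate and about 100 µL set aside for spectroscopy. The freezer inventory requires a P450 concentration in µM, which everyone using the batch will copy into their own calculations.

Do not use the routine substrate, dithionite and CO protocol for this protein. Saturating substrate does not make CYP11B1 reduce fully, and its CO complex is unstable. The resulting value is too low by an uncertain amount, which inflates every turnover number based on it.

1. Set up cuvettes A and B, each with a 1 cm path and about 1 µM enzyme. Use room-temperature buffer containing 50 mM potassium phosphate (pH 7.4), 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Two cuvettes allow two estimates to be compared.
2. Blank on the same mixture lacking enzyme, and save an absolute spectrum at every stage. Unreduced enzyme is invisible in difference mode.
3. Check that the starting peak lies near 417.5 nm. A peak around 392 nm suggests that detergent or another substrate-like molecule has carried through.
4. Add Cymal-5 to A at 5 mM, omitting substrate. This is the essential change, because it makes complete conversion possible. Do not swap in another detergent, as the effect is not general.
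5. Mix in a few grains of fresh dithionite and scan, which provides the baseline. Then bubble CO gently in the hood, avoiding foam.
6. Scan repeatedly and keep the trace with the highest 448 nm peak. Examine it for ferric enzyme near 392 nm and inactive P420 at 420 nm. A plateau alone does not demonstrate completion.
7. If conversion is complete, subtract the baseline and calculate stock µM = (ΔA450 − ΔA490) × dilution factor / 0.091.
8. Add 400 µM 11-deoxycorticosterone to B from concentrated DMSO stock, enough for about 96% occupancy. The peak should settle near 392 nm and be unchanged by further steroid. A low-spin shoulder calls for a check for residual imidazole.
9. Calculate stock µM = A393 × dilution factor / 0.096. This figure is independent of reduction, but its coefficient is generic and inactive heme can contribute, so purity and a clean shift are required.
10. Log both figures. If A reduced incompletely or accumulated P420, mark it as a lower bound and make B the working concentration.
11. Discard A rather than reusing it for activity measurements, because Cymal-5 may bind as a substrate does.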